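Read hastily, an unchanged biofilm stain total says that bacteria ignored a new means of respiration. Yet the film on the bottom of the well may have grown, overshadowed by a heavy ring at the surface that was dissolved along with it.

Similarly, normal transcript totals in Arabidopsis carrying extra thiamin genes suggest that the additions are silent. They can be quite active, probably offset by reduced expression of the native copies. In both cases, a flat total says little about the component of interest.

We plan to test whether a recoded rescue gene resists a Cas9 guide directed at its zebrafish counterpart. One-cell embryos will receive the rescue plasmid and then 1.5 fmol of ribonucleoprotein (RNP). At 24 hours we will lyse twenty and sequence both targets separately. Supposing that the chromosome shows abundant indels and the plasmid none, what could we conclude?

We could conclude that the RNP works, but not that the construct resists it. Nuclear plasmid is the component of interest, like the bottom film or the added genes. Cytoplasmic plasmid resembles the ring most closely, since it would dilute the signal without opposing it. The chromosome has no such background, so even a vulnerable construct could seem protected beside it.

Whole-embryo lysis can mask plasmid indels, probably because cytoplasmic copies escape editing. Run the test with about 3 fmol of RNP, twice the genomic dose. Homogenise cold, pellet the nuclei, and spin them twice through 1 M sucrose at 5,000 × g for 8 minutes before extracting DNA. Include a plasmid bearing the original target, and accept resistance only if nuclear DNA shows indels in that control and none in the recoded version.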